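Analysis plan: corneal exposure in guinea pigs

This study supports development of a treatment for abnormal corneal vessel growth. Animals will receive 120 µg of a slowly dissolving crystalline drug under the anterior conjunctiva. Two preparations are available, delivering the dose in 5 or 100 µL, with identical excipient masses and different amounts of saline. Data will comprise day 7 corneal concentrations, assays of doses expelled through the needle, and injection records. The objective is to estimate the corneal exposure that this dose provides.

The preparations will be analysed separately, because equal doses need not give equal exposure. We expect 5 µL to give higher levels, perhaps severalfold, since a wider bleb may lose more drug to conjunctival blood and lymph despite its greater contact area. Evidence is limited, so the test will be two-sided. We will subtract the mean natural-log concentration at 100 µL from that at 5 µL and exponentiate the difference and its 95% confidence limits. The small injection will be preferred unless this ratio or the delivered-dose assays argue against it.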